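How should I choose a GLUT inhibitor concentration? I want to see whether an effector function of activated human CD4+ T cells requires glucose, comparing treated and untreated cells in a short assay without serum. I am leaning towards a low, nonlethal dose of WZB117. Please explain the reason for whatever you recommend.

Dosing low assumes respiration continues, but in this setting WZB117 lowers oxygen consumption even at 1 µM and completely blocks glycolysis only at 100 µM. The cause is unsettled: direct respiratory inhibition and pyruvate shortage are both possibilities. Results vary between labs, so titrate in your cells, measuring oxygen consumption and acidification against vehicle before and after adding glucose. Choose a nonlethal dose that largely blocks glycolysis. If it lowers respiration, or changes it without glucose, don't conclude glucose dependence from the drug alone. Try glucose withdrawal and add-back.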